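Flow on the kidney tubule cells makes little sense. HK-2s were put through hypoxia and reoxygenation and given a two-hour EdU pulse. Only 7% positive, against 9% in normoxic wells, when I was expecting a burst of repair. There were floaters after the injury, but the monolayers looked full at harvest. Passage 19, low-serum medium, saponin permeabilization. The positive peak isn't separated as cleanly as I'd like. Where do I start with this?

My best bet is that the cells were too confluent and serum-limited to divide, since even your normoxic wells are low. I'd check these in order:

1. Full monolayers leave little room for repair, and floaters can represent very little loss. Seed for 40 to 50% confluence at injury and count attached cells afterward. If loss is minimal, lengthen hypoxia or remove glucose during it.

2. A two-hour pulse can miss the response, because cells often arrest before rebounding. Pulse at 6, 24, 48 and 72 hours of reoxygenation with matched controls.

3. Weak staining may hide positives. Use 10 µM EdU and fresh ascorbate or buffer additive, keep EDTA and sodium azide out of the click step, and gate singlets against a clicked no-EdU control. Saponin normally works well.

The quickest test is to stain sparse cells in complete medium alongside sparse and confluent cells in low serum, adding a DNA dye. If even the complete-medium cells separate poorly, fix the staining. Otherwise, the other two wells show whether serum or density is limiting. If all are cleanly stained but barely cycling, test for mycoplasma and thaw an earlier passage.

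Treat 7% versus 9% as no difference unless it replicates. If the time course stays flat, try 24-hour labeling with about 1 µM EdU to catch a gradual response.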